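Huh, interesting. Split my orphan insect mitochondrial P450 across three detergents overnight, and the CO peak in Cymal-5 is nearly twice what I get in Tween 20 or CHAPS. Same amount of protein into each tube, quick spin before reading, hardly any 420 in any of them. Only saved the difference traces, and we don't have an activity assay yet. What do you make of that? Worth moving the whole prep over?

Cymal-5 may have kept more of the protein soluble overnight, while the spin removed aggregates from the other two. That would explain losing 450 signal without gaining 420. It makes Cymal-5 the front runner, but I'd spend an hour checking before committing everything.

The other real possibility is incomplete reduction, since unreduced enzyme can't bind CO. Dithionite only partly reduces human CYP11B1, another mitochondrial P450, but 5 mM Cymal-5 shifts it to high spin and lets the CO complex form fully. That may not hold for yours, but if it does, you could have equal amounts of good enzyme giving different peaks. Heme loss is a third, less likely explanation. The difference traces alone can't separate these.

If you have any of the samples left, take absolute spectra of the unreduced supernatants from 250 to 700 nm against their own buffers, and run supernatants and pellets on a gel. Otherwise, repeat the split on a small scale. Twice the Soret peak and more soluble protein in Cymal-5 means better solubility. Equal protein with less Soret in the others suggests heme loss. Similar amounts of heme point to reduction, so repeat the CO spectra with fresh dithionite and follow them for 15 to 20 minutes. Check the absolute traces for leftover ferric Soret, since a plateau doesn't prove full reduction. If the others catch up, with time or with 5 mM Cymal-5 added just before dithionite, there's little reason to switch, and you can just add it to the cuvette as needed. Also look for a shift toward 390 nm in Cymal-5, which would suggest that it binds like a substrate and could mask binding when you screen ligands for your orphan.

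If solubility is the answer, move about a quarter over, using roughly 5 mM Cymal-5, about twice its CMC, with your usual salt and glycerol. Exchange on nickel resin if the protein is tagged, since Tween dialyses poorly. Compare total nmol with what went in, because the best of three can still be losing enzyme. If about 80% survives two days at 4 °C and a freeze and thaw, move the rest. You needn't wait for an activity assay, but freeze a few aliquots in the original buffer in case Cymal-5 later interferes with turnover.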